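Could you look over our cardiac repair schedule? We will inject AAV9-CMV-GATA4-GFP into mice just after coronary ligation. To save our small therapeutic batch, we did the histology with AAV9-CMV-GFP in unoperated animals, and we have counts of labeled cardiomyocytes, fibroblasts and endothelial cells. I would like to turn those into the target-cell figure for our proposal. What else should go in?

Spend some of that batch on ligated mice first. Infarction and GATA4 could each change which cells express the vector, even though capsid and promoter match.

Run three arms: infarcted with GATA4-GFP, infarcted with GFP, and healthy with GFP. Keep your treatment dose, route and timing. Harvest near day 3, day 7 and study end, then count labeled cells by type in infarct, border and remote muscle, confirming GATA4 by staining. Build the figure from the first arm. A shift is not established for your construct, but the other arms will reveal any injury or cargo effect.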